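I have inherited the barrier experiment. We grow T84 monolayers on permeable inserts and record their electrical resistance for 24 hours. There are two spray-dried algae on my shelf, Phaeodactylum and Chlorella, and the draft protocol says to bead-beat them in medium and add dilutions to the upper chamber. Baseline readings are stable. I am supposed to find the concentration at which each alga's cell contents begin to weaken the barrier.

Resistance will fall if anything injures the monolayer, and my electrodes cannot tell algal contents from growth medium that dried onto the powder. Following the draft would mix the two beyond the help of a filter or centrifuge. My thresholds could come out far too low, by a different factor for each alga.

So I need to rinse the algae while they are whole. I will stir 0.5 g gently into isotonic medium to make 5 mL, spin just hard enough to pellet, collect the liquid and rinse once more. Only then will I make up to 5 mL, bead-beat at 4°C, verify breakage and clear at 200 × g for 10 minutes.

My inserts will receive rinsed extract, unrinsed extract or saved rinses, in tenfold steps from 1% to 0.0001% powder equivalent. If the second rinse still does damage, I will add a third. I will also measure protein and pigment in each fraction, since emptied algae would look reassuringly mild.

Support for this comes from short exposures judged by microscopy, so I must establish my own limits over all 24 hours.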